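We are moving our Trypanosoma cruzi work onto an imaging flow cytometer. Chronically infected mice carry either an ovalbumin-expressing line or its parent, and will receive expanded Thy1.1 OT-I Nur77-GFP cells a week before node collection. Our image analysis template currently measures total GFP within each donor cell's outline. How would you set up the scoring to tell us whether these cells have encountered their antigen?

Add CellTrace Violet immediately before transfer and score its loss. Imaging cannot rescue a reporter that may be equally bright with and without antigen by day seven.

Outline cells using Thy1.1, integrate their violet signal, and calculate the percentage falling within the unlabelled host CD8 range. Call recognition when this repeatedly exceeds the value for the same node in parental-infected mice. Remote nodes can respond just as strongly, even with little parasite DNA.

This caution rests on one Toxoplasma model, so compare GFP between your groups before relying on it.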